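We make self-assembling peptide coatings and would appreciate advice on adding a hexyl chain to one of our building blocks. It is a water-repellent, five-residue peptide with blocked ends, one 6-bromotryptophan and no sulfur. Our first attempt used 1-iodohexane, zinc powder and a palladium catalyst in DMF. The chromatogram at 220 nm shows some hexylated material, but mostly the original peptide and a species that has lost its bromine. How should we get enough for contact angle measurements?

The usual response is to warm the DMF reaction and add more reagents, but that leaves the likely cause in place. Peptides like yours often dissolve badly in DMF, and poor dissolution goes with both incomplete coupling and debromination.

Stir the peptide alone in DMF at your reaction concentration. If solid remains, move to 3:2 DMF/DMSO, which is 0.6 mL of DMF and 0.4 mL of DMSO per millilitre, and look again. DMSO is compatible with this chemistry, but resist using it neat. It performs best as the smaller share, possibly because it binds the metals.

Use anhydrous solvents and degas the peptide solution with argon for 30 minutes. Combine it under argon with 4.4 equivalents of activated, dried zinc, 10 mol% Pd(amphos)2Cl2 and four equivalents of iodohexane. Stir vigorously at 40 °C for one to two days.

Measure the hexylated, brominated and debrominated peaks individually, hoping for 80–90% product. These blends have not been established for assembling peptides, so run a small 3:1 vial alongside before committing your batch.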